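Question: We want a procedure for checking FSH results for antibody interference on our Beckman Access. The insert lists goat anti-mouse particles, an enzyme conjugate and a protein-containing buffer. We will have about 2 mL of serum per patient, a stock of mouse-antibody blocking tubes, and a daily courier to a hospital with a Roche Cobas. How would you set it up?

Best answer: One of your options adds something that the test itself can capture. Such a reagent may alter the signal even in a sample with no interference to remove.

Here it is mouse antibody meeting anti-mouse particles, the probable reason that blocking tubes misbehave with Beckman LH. Most treated sera hardly change in that assay, but a sizeable minority read 2- to 40-fold higher while staying steady on Roche. Evidence for other Beckman hormones is sparse, so a false FSH rise is a suspicion to test.

Make untreated serum on the Cobas your first check. Before adopting the tubes, measure treated and untreated aliquots on both instruments, including several interference-free sera, and inspect every ratio. A fall into agreement supports real interference. A rise on the Access alone suggests an artifact, so don't report it as corrected FSH.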